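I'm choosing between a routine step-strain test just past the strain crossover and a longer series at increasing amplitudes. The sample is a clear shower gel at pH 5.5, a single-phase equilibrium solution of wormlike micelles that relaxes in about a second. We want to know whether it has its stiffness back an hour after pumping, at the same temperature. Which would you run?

You would be letting a modest deformation represent a violent one. That misleads when harsher treatment causes lasting damage that gentler treatment avoids. Fibrillar small-molecule gels, for example, can heal after 100% strain but barely after 700%, probably because their broken fibres cannot readily rebuild.

That requires a structure unable to reassemble, and yours is at equilibrium. Wormlike micelles continually break and recombine, returning to a state set by composition and temperature, whatever the earlier shear. An hour is ample for yours.

Take the routine test. Record a linear baseline, apply the breaking step, and follow G′ at the baseline strain until it levels off.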